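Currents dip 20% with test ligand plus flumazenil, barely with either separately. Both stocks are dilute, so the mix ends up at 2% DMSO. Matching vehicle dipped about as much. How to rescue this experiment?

The dip is almost certainly from the 2% DMSO, since matching vehicle reproduces it. These data give no evidence of an interaction between the drugs, and the best rescue is a short repeat with less solvent.

1. Make stronger stocks, ideally 10 mM or more, which flumazenil readily allows in DMSO. From 10 mM stocks, 3 µM flumazenil and 3 µM ligand together contribute just 0.06% DMSO. Check that the ligand stays dissolved after dilution into buffer.
2. If the ligand is scarce or only available in solution, replace the flumazenil stock first, as it is easy to buy. Then lower the ligand concentration if its affinity allows, or dry down an aliquot in a suitable vacuum concentrator, redissolve it in less DMSO and check recovery by HPLC.
3. Bring every solution to the same final DMSO, preferably 0.1% and no more than about 0.3%. Include the GABA baseline and wash, so that switching solutions never changes the solvent level.
4. Once you have three stable responses at about EC20 GABA, test vehicle, ligand, flumazenil and the combination in varied order, with washout and GABA controls between them. Five or six cells is a reasonable start. Finish with diazepam, then diazepam plus flumazenil, to show that potentiation and reversal both work.

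If you cannot reduce the solvent enough, hold it constant throughout at the lowest achievable level and let the baseline settle first. That is workable provided the leak stays stable and the diazepam controls behave. Recheck the GABA EC20 under those conditions.

For the existing recordings, express each combination response relative to its 2% vehicle response, ideally from the same cell, and report the difference with a confidence interval. That may exclude a large effect, although a small one could be hidden. Avoid comparing directly with the single-drug applications, which contained less DMSO. Only a dip that exceeds matched vehicle in the repeat would be worth pursuing as pharmacology.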